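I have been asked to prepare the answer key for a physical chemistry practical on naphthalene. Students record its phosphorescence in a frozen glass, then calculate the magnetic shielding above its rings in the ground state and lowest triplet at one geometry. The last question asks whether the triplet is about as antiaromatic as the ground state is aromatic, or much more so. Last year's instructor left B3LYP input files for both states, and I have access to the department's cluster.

The usual route would be to run those files and compare magnitudes, but unrestricted B3LYP inflates the triplet's antiaromaticity. In small acenes, the out-of-plane index comes out about 10–30 ppm higher than with full π-space CASSCF, and I should expect naphthalene to be toward the top of that range. Its rings will be antiaromatic either way, but this question is about how much. In a molecule with a nonaromatic ring, the same bias could change the label itself. An ⟨S²⟩ of nearly 2 offers no protection.

Naphthalene has only ten π electrons in ten valence π orbitals, so I can afford to include their nondynamic correlation. I will run state-optimized CASSCF in Dalton for both states, with gauge-including atomic orbitals and 6-311G(d), at the ground-state geometry. Since CASSCF can put states in the wrong order, I will identify each from its symmetry and main configurations.

Next I will take the shielding 1 Å above a ring center, with z perpendicular to the ring, and calculate the nucleus-independent chemical shift as NICS(1)zz = −σzz. Only the orbital contribution belongs in a comparison between these states. The key will explain that distinctly negative values are aromatic, as with benzene at around −27 ppm, distinctly positive ones are antiaromatic, and those within a few ppm of zero are nonaromatic.

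Then I will check that isotropic NICS(0) and NICS(1) tell the same story. I will steer students away from NICS(0)zz, which can be large and positive without antiaromaticity. An isotropic shielding map makes a further check, since a strongly antiaromatic ring is deshielded inside and has weaker bond shielding pushed outward.

Students limited to laptops can run UHF beside UB3LYP with matching geometry and basis. UHF usually understates the antiaromaticity, although the pair guarantees no bounds. They should trust shared labels, and report modest values on either side of zero together as probably nonaromatic.

Finally, I will note that CASSCF omits dynamic correlation, and that evidence for the bias is too narrow to justify a general correction.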